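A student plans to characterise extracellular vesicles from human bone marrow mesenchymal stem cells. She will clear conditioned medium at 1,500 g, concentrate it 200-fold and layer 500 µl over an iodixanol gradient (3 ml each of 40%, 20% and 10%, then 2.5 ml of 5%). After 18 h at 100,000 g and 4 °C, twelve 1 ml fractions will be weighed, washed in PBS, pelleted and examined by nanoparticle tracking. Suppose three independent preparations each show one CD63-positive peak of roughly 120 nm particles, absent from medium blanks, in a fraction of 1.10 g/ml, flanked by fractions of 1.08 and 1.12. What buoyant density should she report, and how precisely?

The obvious reading is that the vesicles band at about 1.10 g/ml, a typical value for small extracellular vesicles in iodixanol.

That would be wrong if they were still sinking when the run ended, because a top-loaded sample would then appear too light. However, a 120 nm particle only 0.03 g/ml denser than its surroundings moves at roughly 3 cm per hour at 100,000 g, allowing for the cold, viscous medium. It slows as it nears its own density, but it has only several centimetres to travel, and 18 hours is ample. Any remaining lag should be much smaller than one fraction, so the loading position will not materially affect this peak.

She should report a peak buoyant density of about 1.10 g/ml in iodixanol, reproduced in three preparations. Neighbouring fractions differ by 0.02 g/ml, so the resolution is roughly ±0.01 g/ml. That interval locates the peak, without implying that every vesicle lies within it, and a third decimal place would not be justified.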